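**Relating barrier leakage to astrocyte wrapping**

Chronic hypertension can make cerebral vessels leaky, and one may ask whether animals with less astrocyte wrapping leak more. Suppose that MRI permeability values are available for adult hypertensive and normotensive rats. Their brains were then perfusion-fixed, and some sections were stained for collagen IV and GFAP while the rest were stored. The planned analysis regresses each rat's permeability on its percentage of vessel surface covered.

The regression slope could be misleading, because its predictor is probably underestimated, perhaps unequally across rats. Segments with the most GFAP often show little collagen IV and vanish from a collagen mask. Before fitting, stain stored sections for GFAP and an independent endothelial marker. Verify that the marker continues through heavily wrapped stretches and that GFAP staining is preserved. Using that marker's surface alone, calculate 100 × GFAP-apposed area / total area. The bias has no established size, so fit the model again using only collagen-positive segments and compare the slopes.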